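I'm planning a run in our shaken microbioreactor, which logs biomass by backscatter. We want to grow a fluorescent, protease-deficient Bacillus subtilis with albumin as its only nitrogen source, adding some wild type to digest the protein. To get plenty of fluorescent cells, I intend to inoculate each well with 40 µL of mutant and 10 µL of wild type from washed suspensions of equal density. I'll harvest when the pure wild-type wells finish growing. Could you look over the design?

Use much more wild type. Your recipe could give almost no growth of either strain. A small helper population might seem to mean only a longer lag, but it has to make all the protease while losing most of the released nitrogen to the mutant.

1. Confirm the dependence. The mutant alone should fail to grow in your albumin medium. If it grows well, look for another nitrogen source.

2. Work out the mutant's starting fraction. Use f = DnVn / (DnVn + DpVp), with D the suspension density, V the volume added, n the mutant and p the wild type. Yours is 0.8. Reversing the volumes gives 0.2, a much better starting point.

3. Budget for lost yield. Approximate model predictions for Bacillus leave you two thirds of the pure producer yield at 0.1, a tenth at 0.5 and next to nothing beyond 0.75. Seeding more mutant can therefore give you less mutant at harvest.

4. Map your own response. The Bacillus evidence is narrow, and reports from other systems disagree, with some mixtures drawing level with pure producers or overtaking them. Try fractions of 0, 0.1, 0.2, 0.5 and 0.8 at three albumin levels, keeping total inoculum, fill volume and shaking constant.

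5. Add controls. Replace the mutant suspension with sterile medium to learn whether the small wild-type inoculum grows by itself. Also run the mixtures on glutamate, where all should grow.

6. Let each well reach its own plateau. Harvesting when pure wild type finishes could make a delay look like lost yield. Nine days is a starting allowance for static albumin cultures at 30°C, but let your traces decide. A flat trace can conceal living spores.

7. Count fluorescent and total colonies at both ends of the run. Divide the final mutant fraction by the initial one for relative fitness, and report total yield beside it. Choose your recipe by the absolute number of mutant cells recovered.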